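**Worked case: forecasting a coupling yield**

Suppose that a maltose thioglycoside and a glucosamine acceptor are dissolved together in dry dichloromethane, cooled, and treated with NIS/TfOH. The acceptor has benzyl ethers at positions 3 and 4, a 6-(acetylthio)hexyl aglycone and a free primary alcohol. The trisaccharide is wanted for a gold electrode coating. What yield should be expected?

Begin by listing everything the activator could react with, including groups far from the new bond. A yield borrowed from simpler substrates holds only if the added groups stay out of the reaction, and one resembling the intended target may not.

This promoter is chosen for its affinity for sulfur, and probably attacks the aglycone's thioester as well as the donor. The customary 70–80% is therefore an unsafe forecast.

Expect little product, possibly almost none, because even a distant thioester is no safe spectator in a premixed coupling. Instead, activate the donor alone at −78 °C with AgOTf (3 equivalents) and p-TolSCl (1.0 equivalent). After TLC shows it consumed, introduce the acceptor (0.9 equivalent) and warm to −20 °C over an hour. About 70% is attainable this way, but assume 50% until a pilot gives the figure for this pair.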